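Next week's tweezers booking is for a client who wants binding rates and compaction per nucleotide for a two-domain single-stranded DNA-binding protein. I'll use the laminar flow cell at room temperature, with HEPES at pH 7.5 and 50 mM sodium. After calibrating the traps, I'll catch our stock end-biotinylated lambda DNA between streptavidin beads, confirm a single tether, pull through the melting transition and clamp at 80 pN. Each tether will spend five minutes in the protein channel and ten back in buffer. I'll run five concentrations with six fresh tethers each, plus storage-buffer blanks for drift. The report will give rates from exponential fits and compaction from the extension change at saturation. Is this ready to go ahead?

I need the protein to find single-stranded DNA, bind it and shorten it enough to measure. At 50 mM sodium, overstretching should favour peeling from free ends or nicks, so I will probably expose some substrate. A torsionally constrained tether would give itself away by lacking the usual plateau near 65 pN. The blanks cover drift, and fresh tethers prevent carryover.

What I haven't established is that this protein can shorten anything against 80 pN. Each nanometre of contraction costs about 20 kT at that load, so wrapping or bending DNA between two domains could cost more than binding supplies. If the tether shortened anyway, what else could have caused it? Melting need not remove the complementary strand, which may hang slack beside the loaded one. A protein with two domains might join them and make them share the tension. Each would then feel about 40 pN, and typical single-strand elasticity puts the extension near 0.55 nm per nucleotide instead of 0.60. I could therefore record up to 0.05 nm per nucleotide of shortening with no wrapping at all. I don't know that this protein bridges strands, but neither blanks nor replicates would exclude it.

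The plan isn't ready as written. I'll obtain lambda biotinylated at both ends of one strand, remove its partner, and accept only tethers that follow the single-stranded force-extension curve. I'll run the concentration series and blanks on those. Because tension opposes real compaction, I'll measure saturated shortening at several forces from about 10 to 80 pN and report each value with its force.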